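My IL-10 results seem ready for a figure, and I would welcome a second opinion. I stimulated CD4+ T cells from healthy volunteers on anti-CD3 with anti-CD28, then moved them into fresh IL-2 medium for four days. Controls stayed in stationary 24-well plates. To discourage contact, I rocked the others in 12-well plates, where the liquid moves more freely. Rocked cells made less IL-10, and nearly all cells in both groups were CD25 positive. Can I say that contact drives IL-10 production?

What catches my eye is that you scored CD25 only as positive or negative. Previously stimulated cells can carry less CD25 and ICAM-1 after days of rocking, even with IL-2, and still clear the gate. Your groups may therefore differ in activation. The wider wells also let cells spread out regardless of motion.

Reopen the files and extract median CD25 fluorescence from all living single cells. For every volunteer, find log2(rocked median / stationary median). A negative number is the best starting expectation, but it rests on little evidence and not every lab sees it, so let your cells decide.

Next, repeat with a stationary 12-well control filled from the same suspension to the same volume. Add ICAM-1 to the panel and sample on days zero, two and four. Make sure the rocked wells have fewer clumps and no extra death.

Should the markers decline, your legend should say that IL-10 fell under combined changes in agitation, contact and activation. An LFA-1 blocking antibody in stationary wells would test the contact claim more directly.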